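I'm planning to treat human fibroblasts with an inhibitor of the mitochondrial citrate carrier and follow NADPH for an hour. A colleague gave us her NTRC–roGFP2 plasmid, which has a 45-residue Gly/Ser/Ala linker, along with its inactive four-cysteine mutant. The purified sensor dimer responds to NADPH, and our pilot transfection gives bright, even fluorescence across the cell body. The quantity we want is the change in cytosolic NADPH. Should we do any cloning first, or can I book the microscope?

Book the microscope and use the plasmids as they are. The 45-residue linker becomes a problem when this sensor must enter mitochondria or chloroplasts, where it can prevent accumulation and a 30-residue version is the better starting point. Your inhibitor acts on mitochondria, but your measurement is in the cytosol, so the sensor never needs to be imported. Even fluorescence across the cell body is what you should see, and shortening would offer no expected gain in NADPH response.

Record the 405/488 nm excitation ratio before and after adding the inhibitor, with vehicle-treated cells imaged over the same hour. Run the inactive mutant in parallel, after confirming that it has the same linker. A change that also appears in the mutant cannot be credited to NADPH sensing.

Perturb NADPH supply by an independent route to confirm that the sensor responds in your fibroblasts. At the end of each run, fully reduce and oxidize it with dithiothreitol and peroxide. Those treatments calibrate the ratio but do not themselves prove sensing.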